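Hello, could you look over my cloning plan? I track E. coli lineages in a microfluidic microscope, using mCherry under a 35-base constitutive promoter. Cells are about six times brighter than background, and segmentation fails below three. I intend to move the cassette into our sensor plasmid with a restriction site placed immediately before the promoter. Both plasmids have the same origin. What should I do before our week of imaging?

Preserve the DNA upstream of your promoter if you can. Polymerase touches that region, and even four changed bases can cost tenfold. Your signal would then be 1 + (6 - 1)/10, or 1.5 times background, which is too dim.

If the junction must change, measure it first. Should it fall short, insert 36 random bases between junction and promoter, because a single designed spacer is unreliable. Screen about two 96-well plates by cytometry for clones matching your present plasmid. Retest and sequence the matches, then verify the final construct under your microscope.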